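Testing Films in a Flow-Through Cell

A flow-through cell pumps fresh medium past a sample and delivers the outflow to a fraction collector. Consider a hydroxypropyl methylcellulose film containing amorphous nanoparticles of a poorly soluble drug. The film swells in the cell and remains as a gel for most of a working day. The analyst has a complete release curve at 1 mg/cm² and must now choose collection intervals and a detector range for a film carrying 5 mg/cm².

Drug in a swollen film dissolves into the water within the gel before it reaches the flowing medium. Amorphous nanoparticles can supersaturate that water, and at high loading the drug probably precipitates there, however fresh the stream outside. The stronger film may therefore release less total mass. Neither square-root scaling nor an assumption of unchanged mass gives a safe minimum.

Run both loadings in parallel, and time complete disintegration separately in simulated saliva. Allow for only a few percent release in four hours. The concentration in each tube is measured payload × area × fraction released during that interval ÷ (flow rate × interval). Assay early tubes with minimal dilution against low standards, and plot cumulative release as both percentage and mass per area.

If the mass falls, change to a faster-disintegrating matrix, such as hydroxypropyl starch. A different plasticizer, or an additive that helped at low loading, is unlikely to restore release.

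The evidence is narrow and the mechanism is inferred, so assay the spent gel, examine it by X-ray diffraction and test intermediate loadings.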